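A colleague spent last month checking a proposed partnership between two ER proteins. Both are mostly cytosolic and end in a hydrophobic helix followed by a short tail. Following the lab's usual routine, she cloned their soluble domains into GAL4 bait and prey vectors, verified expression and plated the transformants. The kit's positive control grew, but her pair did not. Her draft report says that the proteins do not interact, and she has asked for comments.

The usual next move would be to swap the vectors or relax the selection. Neither restores what these constructs lack. A tail anchor can supply the binding site or arrange the partners for binding, and without it a well-expressed protein may give no signal at all. Her report can claim only that no interaction was detected between the fragments.

She should reclone both proteins at full length, with native stop codons and N-terminal GAL4 domains, in both vectors. Membrane attachment does not rule out a specific readout. Her existing fragments then become the comparison, giving intact, singly shortened and doubly shortened pairs in each orientation, scored on plates lacking histidine or adenine.

She also needs empty vectors and an unrelated protein anchored in the same membrane, because the kit controls cannot detect sticky helices.

Selective growth of only the intact pair would show a need for the anchor region and merit co-localization and reciprocal co-immunoprecipitation. Support for this approach comes from few proteins, so success is not assured. Another blank would call for split-ubiquitin.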